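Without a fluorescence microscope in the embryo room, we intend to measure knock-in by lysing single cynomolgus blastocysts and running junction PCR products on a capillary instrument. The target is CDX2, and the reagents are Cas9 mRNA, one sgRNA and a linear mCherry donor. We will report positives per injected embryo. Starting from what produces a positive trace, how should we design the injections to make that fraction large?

A positive trace arises when Cas9 cuts, homology-directed repair copies in the donor, and the embryo survives with enough edited cells to detect. Therefore:

Positive fraction = P(insertion) × P(survival, given insertion) × P(detection, given both).

Injection stage bears on all three terms, so choose it by their product. In mice, two-cell injection beats zygote injection. At cynomolgus CDX2 the order reverses: zygotes give the highest positive share, two-cell embryos much less, and four-cell embryos the least, even with every blastomere injected. Which term falls is unsettled, but each possibility favors zygotes.

Next, consider insertion itself. Homology-directed repair shares end resection with POLQ-dependent end joining, which makes POLQ the thing to suppress. Degrading its RNA with CasRx adds roughly 25 percentage points to the cynomolgus positive rate.

The design follows. Mix Cas9 mRNA, donor and CasRx mRNA at 100 ng/µl each with the sgRNA and four POLQ guides at 50 ng/µl each. Confirm two pronuclei six hours after sperm injection, then deliver 1–3 pl to each zygote.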